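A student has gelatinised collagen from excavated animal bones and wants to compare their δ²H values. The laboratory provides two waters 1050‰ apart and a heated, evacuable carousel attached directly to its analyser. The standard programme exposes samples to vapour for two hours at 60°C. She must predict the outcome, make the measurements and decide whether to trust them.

Question 1: The usual prediction starts from the published 17–25% exchangeable hydrogen, perhaps halved for mild conditions. Why does it fail here?

Answer: Those values mostly describe offline equilibration, where re-adsorbed moisture may add to the apparent exchange. Her online system avoids that exposure and typically gives about 6%, within roughly 5–10%. She should predict aliquots about 60–65‰ apart. Even the halved figures predict about 90–130‰, which could lead her to reject sound data.

Question 2: How should she obtain the non-exchangeable values?

Answer: She weighs two 0.3–0.4 mg aliquots of each collagen into silver capsules. Each run also contains open keratin standards, sealed reference waters and a material without exchangeable hydrogen, such as caffeine. She flushes the loaded carousel at 200 mL/min for at least 20 minutes, evacuates it, and gives each batch one water for two hours at 60°C. After removing leftover vapour, she analyses over chromium at 1100°C without admitting air.

For each sample, f = (δheavy aliquot − δlight aliquot) / (1050α). She states α, the fractionation factor between exchangeable hydrogen and water, although choosing 1 or 1.08 barely changes f. She then finds δexchangeable = α(δwater + 1000) − 1000 and δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f), using one aliquot's reading and the water it received.

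Question 3: Suppose f comes out at 5.5%. Should she equilibrate for longer?

Answer: No, that is an ordinary value. She should judge the run by its standards, which can repeat to about 2.5‰. A fraction near zero would call for checking vapour delivery, and one well above 11% for checking moisture or contamination. However, not every laboratory finds the same range, so she should confirm hers with replicate pairs. Before adding published values to her comparison, she should also check their equilibration method and whether f was measured or assumed.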